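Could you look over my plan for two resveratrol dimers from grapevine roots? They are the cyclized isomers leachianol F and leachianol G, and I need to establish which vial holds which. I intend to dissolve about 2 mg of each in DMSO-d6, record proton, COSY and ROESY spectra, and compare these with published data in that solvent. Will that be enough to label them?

The detail that matters is that your dimers are cyclized. Leachianols F and G differ clearly in their proton shifts and ROE correlations in DMSO-d6, so the experiments you propose will distinguish them.

I would be wary if you had acyclic 8-O-4′ stilbene dimers with a hydroxy or alkoxy group at C-7′. Their threo and erythro forms both show an H-7′/H-8′ coupling of about 6–7 Hz in DMSO-d6, and they can share the same ROE correlations. Such pairs call for a comparison of carbon shifts and a check in acetone-d6. Your compounds have a different skeleton and do not need that extra work.

Run both samples at the same temperature and reference them to the residual solvent signal. Trace the aliphatic protons through the COSY spectrum, then list the ROE contacts for each one. Match each set of shifts and contacts to the published DMSO-d6 data, taking care that the atom numbering corresponds. Go ahead as planned, and label the vials from that comparison.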